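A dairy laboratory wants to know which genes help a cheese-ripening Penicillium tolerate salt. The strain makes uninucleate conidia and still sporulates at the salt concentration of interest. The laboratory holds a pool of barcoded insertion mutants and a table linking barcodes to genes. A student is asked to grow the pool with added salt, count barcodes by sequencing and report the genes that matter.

Barcode counts from liquid-grown mycelium can be mostly noise, possibly because hyphae grow and fuse without remixing, letting chance differences between germlings dominate.

**1. What should the student grow and harvest?**

The student should save some fresh conidia as a reference, spread the remainder on agar, and extract DNA from each replicate's well-mixed new conidia. As a planning guide, replicate gene scores correlate at about 0.6 this way, compared with about 0.1 for shaken biomass.

**2. Won't poor sporulators look salt-sensitive?**

They will unless matched plates without added salt are included. Score each barcode as log2(final relative abundance / reference relative abundance) and average within genes. Accept only scores below −1.5, with score/standard error below −3, against both the starting conidia and the control plates. General sporulation defects cancel in the second comparison.

**3. Would recovering a known salt-sensitive mutant validate the screen?**

It would not, because strong defects can show through heavy noise. The expected correlations rest on slim evidence from a different fungus, so the student should also correlate replicates in a pilot before scaling up.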